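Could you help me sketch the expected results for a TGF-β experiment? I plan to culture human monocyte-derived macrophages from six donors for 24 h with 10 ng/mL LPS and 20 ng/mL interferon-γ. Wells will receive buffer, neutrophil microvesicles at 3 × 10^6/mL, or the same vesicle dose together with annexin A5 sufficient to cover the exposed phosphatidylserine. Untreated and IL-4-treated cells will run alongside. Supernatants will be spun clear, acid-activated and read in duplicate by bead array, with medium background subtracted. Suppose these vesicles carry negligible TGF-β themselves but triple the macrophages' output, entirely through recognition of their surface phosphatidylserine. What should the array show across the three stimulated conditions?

Your prediction depends mainly on whether the block lasts and whether annexin A5 does anything else. Taking a vesicle as roughly 300 nm across, 3 × 10^6 vesicles offer about 10^12 nm² of surface. At roughly 30 nm² per annexin molecule, coating them takes only about 2 ng per mL of culture. A usual dose of around 1 µg/mL is hundreds of times that, so uptake and binding to dying cells are unlikely to exhaust it in 24 h. Binding needs calcium, but provided your covering dose applies in the culture medium, masking should persist.

That spare annexin could act on the macrophages themselves, for example by masking apoptotic cells that contribute to baseline TGF-β. To mimic a complete block, though, it would have to cut total output by two thirds independently of the vesicles. To hide one, it would have to triple baseline output. In a largely viable culture already driven by LPS and interferon-γ, a small shift is much more plausible than either. An annexin-only stimulated well would measure it.

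Acid activation also reveals latent TGF-β in any serum you use. Ten percent serum can contribute roughly 1 to 2 ng/mL, against perhaps a few hundred pg/mL from the cells. That adds noise, especially to the baseline, but it is the same in all three conditions and your medium subtraction removes it, provided the blank is activated too. It should affect the precision of the ratio without changing the pattern.

I would sketch background-subtracted total TGF-β at about 1 : 3 : 1 for buffer, vesicles, and vesicles plus annexin A5. If a donor's stimulated baseline were 200 pg/mL, you would expect about 600 pg/mL with vesicles and close to 200 pg/mL with annexin, which removes the vesicle-induced increase and leaves baseline secretion.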